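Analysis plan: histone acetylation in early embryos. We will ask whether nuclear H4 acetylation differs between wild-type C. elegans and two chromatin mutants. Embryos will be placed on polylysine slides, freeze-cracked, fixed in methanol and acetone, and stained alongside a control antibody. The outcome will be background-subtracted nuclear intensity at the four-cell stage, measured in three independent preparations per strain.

All strains will share one permeabilization and fixation schedule. Separate timing pilots would be warranted for starved L1s digested with pronase, where anecdote suggests that strains open at different rates. These embryos are opened mechanically by freeze-cracking, so there is no enzymatic endpoint to determine. We will apply routine quality control, excluding embryos that lack control staining while blind to genotype. Imaging settings will be held constant, and each preparation will count as one replicate. We will therefore compare genotypes directly under the standard protocol.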